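A phosphatase mutant that looks dead on artificial substrates can still dephosphorylate its natural target. In the PHP-family tyrosine phosphatase Php1, the H64A mutant is inactive on p-nitrophenyl phosphate (pNPP), phosphotyrosine and a phosphopeptide, yet it dephosphorylates the partner kinase Ptk1 about as fully as wild type in an endpoint assay in vitro. This matters when you ask whether a phenotype requires catalysis. If you confirm inactivity only on artificial substrates and then complement a deletion, you could mistake rescue by residual activity for a scaffolding role.

H64 probably coordinates a metal. Activity on the kinase may depend less on this residue, or the mutant may be slow on every substrate and still finish the few turnovers that an enzyme-rich assay demands. Whether it works in cells is not established, but either way it is an unsafe choice as a dead control.

The mismatch depends on the residue. Php1 H27A, H155A and the catalytic arginine mutant R158A are inactive on both artificial substrates and Ptk1. For other phosphatases, test the natural substrate by default, whichever residue you mutate.

Artificial substrates remain sufficient to show that an enzyme is active. The usual reading of a failed rescue also stands. If wild type rescues and a pNPP-inactive mutant does not, despite being present and folded in cells, catalysis is probably required.

One way to test a mutant is to incubate 5 µg of it with 5 µg of phosphorylated partner for two hours at 37°C, in 50 µl of 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 5 mM DTT and 1 mM MnCl2. Include wild-type and no-enzyme controls. Confirm the conditions with wild type first, since even normal Php1 looks inactive on pNPP at pH 7.0 or without a suitable metal.

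Immunoblot for phosphotyrosine and total partner. The fraction of phosphate remaining is the phosphotyrosine-to-partner ratio divided by the same ratio without enzyme, and it should stay near one for a dead mutant. This endpoint does not distinguish partly active Php1 mutants from wild type, so comparing rates requires a time course with diluted enzyme.

Make several active-site mutants and reject any that remove phosphate from the partner. Then complement, alongside wild type, with one that leaves the natural substrate phosphorylated.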